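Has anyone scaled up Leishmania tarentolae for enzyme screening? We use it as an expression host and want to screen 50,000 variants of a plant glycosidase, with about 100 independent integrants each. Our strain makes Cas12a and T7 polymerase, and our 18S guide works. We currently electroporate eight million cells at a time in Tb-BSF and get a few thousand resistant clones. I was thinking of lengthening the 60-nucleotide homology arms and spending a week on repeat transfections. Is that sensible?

Best answer: At that yield, five million integrants would take over a thousand pulses, and longer arms are unlikely to help once the site is cut. Change the delivery and the cell load. In L. mexicana, the Lonza Basic Parasite Nucleofector kit works roughly 20 times better than Tb-BSF with identical pulse settings, giving about 1% alongside Cas12a. Evidence is limited and species differ, so try one cuvette first.

Wash 10⁸ cells and take them up in 100 µL of kit solution. Mix in 10 µg of linearized donor plus 10 µg of crRNA template, heat-sterilized together in 20 µL of water. Run X-001 once on a Nucleofector 2b in Lonza's cuvette. Adopt the solution, cuvette and volume together, because their separate contributions are unknown. Transfer to 20–50 mL of medium, and add the donor drug after six hours without dropping Cas12a selection.

Plate dilutions before the cells multiply, and divide −ln(fraction of empty wells) by cells seeded per well to get efficiency. Your cuvette count is 5,000,000 ÷ (10⁸ × efficiency), which is five at 1%. Order about double, and sequence the pool against your plasmids before screening.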